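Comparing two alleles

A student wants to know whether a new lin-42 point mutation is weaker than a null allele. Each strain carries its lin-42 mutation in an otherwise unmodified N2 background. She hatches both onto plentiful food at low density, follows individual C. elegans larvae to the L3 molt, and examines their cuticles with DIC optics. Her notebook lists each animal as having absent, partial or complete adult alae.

She can compare the counts directly. Extra controls become necessary when a strain carries an integrated multicopy hypodermal reporter, because some of these, including the seam marker scm::gfp, can nearly erase precocious alae in lin-42 nulls. Penetrance then cannot be carried between marked and unmarked strains until that reporter has been tested. Her strains contain no transgenes, so the concern does not apply. She should run Fisher's exact test on the fraction with any alae and again on the fraction with complete alae, since alleles with similar overall penetrance can differ in completeness.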